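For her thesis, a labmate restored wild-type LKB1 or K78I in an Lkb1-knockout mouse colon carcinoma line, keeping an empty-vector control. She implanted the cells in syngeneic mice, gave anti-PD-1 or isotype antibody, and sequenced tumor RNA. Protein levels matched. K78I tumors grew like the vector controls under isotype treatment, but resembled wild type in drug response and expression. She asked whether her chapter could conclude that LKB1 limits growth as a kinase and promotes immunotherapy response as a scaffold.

That conclusion would credit scaffolding with effects that weak catalysis can explain. K78I reportedly retains about 10% of wild-type activity. Its failure to slow growth does not show that it is dead, even at matched protein levels, because growth control may simply demand more activity.

She needs a D194A arm with comparable expression, normal localization and intact partner binding. She should measure phospho-SIK or phospho-AMPK against vector, confirming with wild-type lysate diluted into knockout lysate that signals below 10% are visible. She should then compute (mutant − vector)/(wild type − vector) separately for growth, treatment effect and log expression of LKB1-responsive genes.

Inactive D194A is expected to resemble the knockout transcriptionally, which would mean that the program needs activity, though only a little. The evidence is less direct for anti-PD-1 response, so she should treat D194A tumors too. Resistance would point to a low activity requirement, whereas restored sensitivity would support her scaffold model.

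For now, the chapter can say that a hypomorphic allele restored expression and drug sensitivity without restoring growth control, consistent with different thresholds.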